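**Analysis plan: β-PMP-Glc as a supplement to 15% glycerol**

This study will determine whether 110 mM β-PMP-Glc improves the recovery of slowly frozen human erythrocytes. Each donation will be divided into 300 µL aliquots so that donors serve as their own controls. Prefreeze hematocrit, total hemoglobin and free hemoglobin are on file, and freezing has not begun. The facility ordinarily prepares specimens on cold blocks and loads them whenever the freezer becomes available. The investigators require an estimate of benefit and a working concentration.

**Primary comparison.** The primary estimate will be the within-donor difference between supplemented and glycerol-only aliquots after 10 minutes at room temperature, reported as a mean with a 95% confidence interval. Routine cold preparation is unsuitable because it can change the sign of the effect. We anticipate an advantage of roughly 10–20 percentage points with brief warm incubation and a comparable deficit with cold or absent incubation. Pooling these conditions could cancel two real effects.

**Exposure.** Additions will be staggered and timed. Intervals of 0, 5, 10 and 30 minutes will be examined at room temperature and 0°C, each against its own control. This check is necessary because the proposed window has a narrow evidence base and no confirmed mechanism. Time will be treated as categorical, since benefit may peak and then decline.

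**Concentration.** Doses of 55, 110 and 220 mM will be analyzed separately. No linear trend will be assumed, because either halving or doubling may put recovery below control.

**Freezing.** Aliquots will be nucleated at −5°C, held for five minutes, cooled at 1°C/min to −50°C and placed at −80°C. Premature transfers will be flagged as deviations because they favor control survival and can obscure a benefit. Parallel aliquots thawed before transfer will identify the stage of injury.

**Outcome.** Following thawing at 37°C, integrity (%) will be computed as 100 × [1 − (1 − Hct) × supernatant hemoglobin / total hemoglobin], where Hct is hematocrit expressed as a fraction.

**Selection.** A condition will advance only if it outperforms its matched control after thawing and shows no material increase in methemoglobin. Low prefreeze hemolysis and activity in ice assays will not count as evidence of protection.

**Scope.** Every recommendation will state dose, incubation time and temperature together. Conclusions will be confined to this volume and cooling rate, and will not address deglycerolization or clinical use.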